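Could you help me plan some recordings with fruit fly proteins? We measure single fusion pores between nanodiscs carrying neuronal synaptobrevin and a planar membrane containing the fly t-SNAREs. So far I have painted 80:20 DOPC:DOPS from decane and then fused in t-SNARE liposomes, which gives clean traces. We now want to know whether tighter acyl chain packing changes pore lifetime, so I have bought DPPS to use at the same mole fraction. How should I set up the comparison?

You will need to deliver the lipids from water and add decane last. DPPS dissolves too poorly in decane for your painting solution, so you would probably get failed membranes or less DPPS than you weighed out. Neither warming nor premixing in chloroform is a dependable cure, and staying with DOPS would remove the packing difference you want to test.

1. Make a 30 mM lipid suspension in pure water. For 1 mL, use 18.9 mg of DOPC with either 4.5 mg of DPPS or 4.9 mg of DOPS.
2. Combine 5 µL with 1 µL of aqueous fly t-SNARE liposomes, at about 400 µM lipid and 400 nM protein. This replaces your liposome fusion step.
3. Place the drop over the aperture and dry the cup horizontally in a vacuum desiccator for 60 minutes.
4. Mount it promptly and fill the interior (trans) with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press firmly on the cup's top to force a little buffer through the dried plug.
6. Fill the cis chamber with 25 mM HEPES, 100 mM KCl.
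7. Reseal the hole with a fine brush dipped in plain decane, which helps the hydrated lipid form a bilayer.
8. Exchange the cis buffer, confirm thinning by capacitance, and wait for a quiet baseline before adding nanodiscs. Reduce the t-SNARE if you see multiple pores.

Record a new DOPS series this way too, since your painted membranes differ in preparation as well as lipid. Run it first, because the fly proteins may not survive drying.

Support for this method is limited, and DPPS incorporation has only been inferred from function. A seal alone proves nothing about composition. As a reference, use mammalian SNAREs with synaptotagmin-1, where 0.5 mM free calcium should enlarge and stabilize pores in DOPS but not DPPS. Synaptotagmin-7 should still respond in DPPS.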